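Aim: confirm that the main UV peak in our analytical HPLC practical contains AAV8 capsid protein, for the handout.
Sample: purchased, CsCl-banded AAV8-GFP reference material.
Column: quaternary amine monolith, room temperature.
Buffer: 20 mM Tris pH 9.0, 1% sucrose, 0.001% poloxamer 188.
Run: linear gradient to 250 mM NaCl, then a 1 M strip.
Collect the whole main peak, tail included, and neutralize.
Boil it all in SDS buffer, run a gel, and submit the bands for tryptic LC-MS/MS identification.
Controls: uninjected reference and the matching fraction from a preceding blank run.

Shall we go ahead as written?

An AAV capsid contains sixty subunits totalling about 3.7 MDa, so 10¹¹ particles supply roughly 0.6 µg of protein, mostly VP3. Even a modest peak averaging 10 mAU at 280 nm over a 1 cm path corresponds to a few times 10¹¹ full particles per millilitre, or about 2 µg/mL of protein. A 40 µL portion then holds around 80 ng, enough for a sensitive stain and ample for tryptic identification. VP1 and VP2 are each about tenfold scarcer and may be faint, but VP3 alone answers the question.

The additives are small beside what the gel tolerates. Poloxamer at 0.001% is 10 µg/mL, which could exceed the protein and interfere with direct electrospray, but SDS is in roughly thousandfold excess over it, and electrophoresis and band washing remove it before analysis. Salt is at most 250 mM before dilution, and 1% sucrose is less than the glycerol in ordinary loading buffer. Residual caesium passes through an anion exchanger.

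Exposure to pH 9 lasts minutes, far too briefly for appreciable peptide bond hydrolysis. Slight deamidation or loss of infectivity would not prevent identification of a protein that is about to be boiled anyway. Empty, partial and full capsids may overlap within the peak and its tail, but all contain the same capsid proteins. Pooling would matter for a claim about genome content or purity, and the handout makes neither.

Misattribution would require capsid protein to reach the fraction from somewhere other than the injected peak. In purified, banded reference material, capsids should greatly outweigh other UV absorbers, so an unrelated main peak with virus only in its tail is implausible. The preceding blank reveals carryover at the same retention time, and the uninjected reference supplies the expected band pattern. Handling contaminants such as keratin are readily distinguished by sequence.

The expected signal is sufficient and the controls match the claim. Go ahead as written.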